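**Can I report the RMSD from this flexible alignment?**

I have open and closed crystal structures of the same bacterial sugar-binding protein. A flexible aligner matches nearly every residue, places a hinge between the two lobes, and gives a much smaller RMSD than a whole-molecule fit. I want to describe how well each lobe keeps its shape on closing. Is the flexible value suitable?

**Best answer**

Numbers like these arise when lobes swing as nearly solid units and the aligner fits each separately. That freedom causes trouble when separating homologs from decoys, because unrelated proteins also fit well in pieces. Both your structures are of the same protein, so there is no ancestry to decide, and local similarity is exactly what you want to measure. Go ahead and report the flexible RMSD, labeled as such, along with the hinge position and each lobe's matched length and RMSD.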